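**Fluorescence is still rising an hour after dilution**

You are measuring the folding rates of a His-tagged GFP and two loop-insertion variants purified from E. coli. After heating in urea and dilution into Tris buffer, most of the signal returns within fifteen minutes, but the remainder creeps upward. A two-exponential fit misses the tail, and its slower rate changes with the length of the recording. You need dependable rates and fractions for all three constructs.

**Likely cause.** The tail may be chromophore maturation, although you never deliberately reduced the chromophore. Some purified protein is apparently misfolded and immature, and refolding lets it mature. For GFP, this typically accounts for 10–20% of recovery at about 0.02 min⁻¹. Forcing two exponentials should pull the slower folding rate down, while calling the tail proline-limited understates that rate about eightfold.

**What to do.**

1. Denature fresh aliquots in 8 M urea and 1 mM DTT at 95 °C for 10 minutes. Dilute 100-fold at 25 °C, and use an undenatured reference to correct bleaching.
2. For each construct, denature another aliquot with 5 mM dithionite added, then dilute into the same aerated buffer, omitting dithionite. Obtain the reoxidation rate from F = A[1 − exp(−kmat·t)]. Do not reuse the parent's value, since variants range over roughly 0.01–0.1 min⁻¹.
3. Collect both traces for about five maturation half-times, allowing three hours or more for GFP. Space early readings no more than 25 seconds apart.
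4. Fit the trace without dithionite to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], letting k3 vary. GFP's two folding rates should lie near 1.5 and 0.15 min⁻¹.
5. If k3 matches kmat within uncertainty, assign it to maturation. Add a branch to your scheme in which unfolded immature protein folds, remains dark, and then becomes fluorescent.
6. Use A1/(A1 + A2) and A2/(A1 + A2) for the folding fractions. List A3/(A1 + A2 + A3) as maturation, and say whether your yield counts this newly matured material.

**If problems remain.** Remove the third term for any construct whose data do not justify it. A mismatch with kmat calls for checks on aggregation or trapped intermediates. If kmat lies close to k2, hold k3 at kmat and flag the amplitudes as uncertain.

**Confirmation.** The diagnosis rests on rate agreement, which is more convincing across constructs that mature at different speeds. Oxygen removal should suppress the tail, and intact mass spectrometry may show immature species 2 or 20 Da heavier.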